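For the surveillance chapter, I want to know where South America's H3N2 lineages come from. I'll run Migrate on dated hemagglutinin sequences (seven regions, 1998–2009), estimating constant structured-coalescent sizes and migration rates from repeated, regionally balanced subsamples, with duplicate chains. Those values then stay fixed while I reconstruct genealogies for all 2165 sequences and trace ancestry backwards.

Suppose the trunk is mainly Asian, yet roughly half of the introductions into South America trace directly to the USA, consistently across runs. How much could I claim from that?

Constant sizes and rates are a crude description of seasonal epidemics, and winter bottlenecks can distort both estimates. To overturn your result, though, that distortion would have to repeatedly place South American lineages beside the wrong relatives or reverse their direction of movement. Dated sequences constrain both, particularly with northern and southern seasons about six months apart. I would expect seasonality to affect the exact rates and proportions more than the broad route, and a mainly Asian trunk gives little sign of a large bias towards temperate sources.

Heavy US sampling is another concern, but you estimated rates from balanced subsamples, and the structured coalescent conditions on where samples were taken. Restoring all the sequences is therefore unlikely to manufacture half the introductions. Unsampled intermediates remain invisible, however, so a direct step could include passage through Mexico or the Caribbean.

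You can reasonably claim that, during 1998–2009 and among the seven regions modelled, the USA was a major immediate source of South American H3N2, accounting for roughly half of inferred introductions, while long-term ancestry lay mainly in Asia. These findings fit together, because Asian lineages can reach South America through North America. Report the proportion with its spread across genealogies, and describe it as a share of introductions, which need not equal the share of cases.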